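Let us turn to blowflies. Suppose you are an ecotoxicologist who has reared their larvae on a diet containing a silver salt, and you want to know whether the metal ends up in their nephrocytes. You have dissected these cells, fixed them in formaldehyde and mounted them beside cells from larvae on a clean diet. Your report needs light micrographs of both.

Most people would photograph the slides straight away, perhaps shielding them from ultraviolet. Yet silver deposits can be pale yellow and easily missed. In fixed Drosophila garland cells, UV turns them permanently brown. So focus in brightfield, give about ten seconds of mercury-lamp light through the DAPI filter, and then take your brightfield picture. This is not established for blowflies, so first check on spares that fed cells darken and clean-diet cells do not. If that works, give every specimen the same timed dose, including the apparently empty ones.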